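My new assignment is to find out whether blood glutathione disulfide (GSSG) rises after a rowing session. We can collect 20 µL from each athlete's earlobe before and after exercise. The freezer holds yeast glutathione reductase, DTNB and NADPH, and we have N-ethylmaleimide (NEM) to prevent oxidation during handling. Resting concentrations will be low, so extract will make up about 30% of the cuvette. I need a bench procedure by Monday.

Most people would remove the NEM with dichloromethane and read against buffer standards. Here that would give values about twofold low, probably because dissolved solvent inhibits the reductase. Matched standards would fix the bias, but I would still lose half my signal, and chloroform or ethyl acetate would lose more. The choice that matters most is to use 1-octanol, which barely enters water and preserves about 95% of the rate.

1. I will immediately dilute the blood tenfold in hypotonic buffer with 2 mM NEM. After two minutes I will add trichloroacetic acid to 2% and centrifuge, since prolonged NEM exposure modifies GSSG.
2. I will shake 150 µL of supernatant with 750 µL of octanol for two minutes, spin for 30 seconds at 10,000 × g and discard the upper layer.
3. I will repeat this twice. Each round leaves about a fifth of the NEM, so three leave roughly 16 µM. Evaporation is unnecessary.
4. I will add the aqueous layer to 350 µL of 0.2 M phosphate, pH 7.4, plus 5 µL of 2 M Tris base, confirming the pH on a mock extract.
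5. I will add DTNB and NADPH to 0.15 mM each, start with reductase at 0.2 U/mL final and record A412 for two minutes.
6. I will calculate GSSG as (sample slope − blank slope) divided by the calibration slope of identically processed standards. I will then correct for dilution or normalize to hemoglobin.

Everything must stay at one temperature, because each degree shifts rates by several percent. Beforehand, I will check linearity with our enzyme lot and aim for a lowest standard at least three times as fast as the blank. If a processed standard runs much slower than GSSG in buffer, I will test acid alone, acid plus solvent, and finally both with NEM.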